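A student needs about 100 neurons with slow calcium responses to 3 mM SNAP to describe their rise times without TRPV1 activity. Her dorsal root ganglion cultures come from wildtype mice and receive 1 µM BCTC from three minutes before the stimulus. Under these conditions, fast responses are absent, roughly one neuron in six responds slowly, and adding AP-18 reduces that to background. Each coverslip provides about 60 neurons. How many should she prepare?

The yield follows from treating each neuron as having probability p of responding. Among N neurons, the expected count is Np, so collecting k responders takes N = k/p.

This calculation can go badly wrong when a rate from normal cells is borrowed for TRPV1 knockouts. Deletion can nearly eliminate slow, TRPA1-mediated SNAP responses while leaving mustard oil effective. That effect has little evidence behind it, reports across labs are mixed, and weak agonists such as lidocaine and hemin still recruit many knockout cells. Anyone using knockouts should check counts and amplitudes in a pilot, with blockade and sensitization for comparison.

Here the mice are wildtype, and TRPV1 is inhibited for only minutes. Any long-term support it gives TRPA1 has been present throughout, and the student's rate comes from the very conditions she will use. The ordinary calculation applies.

With k = 100 and p = 1/6, N = 600 neurons. At 60 per coverslip, she needs ten coverslips. She should prepare about twelve, spread across several animals, to allow for normal variation, and measure rise times as planned.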